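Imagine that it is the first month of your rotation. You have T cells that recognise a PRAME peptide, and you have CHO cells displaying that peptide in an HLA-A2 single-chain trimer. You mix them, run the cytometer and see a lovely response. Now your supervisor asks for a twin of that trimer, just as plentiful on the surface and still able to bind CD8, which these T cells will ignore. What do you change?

Many of you will look up the hotspots and come back with K66A. But whose hotspot is that? It was mapped with other receptors looking at other peptides. Yours may lose only part of its grip, and part of a grip is often enough for a T cell. You may also get less trimer on the surface. Surely the tether prevents that, you say. It need not, because tying a peptide on does not make it sit well in the groove.

So put your first bet on V152E. Count to valine 152 in the mature heavy chain and make it glutamate, keeping your PRAME peptide in place. Give the T cells about three hours with it, then read CD107a, interferon gamma and TNF. You want every one down where untransfected cells put it. Then show me the same thing in bright stable clones matched to wild type.

Why do I call it a bet? We have evidence for just a couple of specificities, and yours is new. Remember, too, that a quiet T cell tells you activation is gone. You have not measured binding.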